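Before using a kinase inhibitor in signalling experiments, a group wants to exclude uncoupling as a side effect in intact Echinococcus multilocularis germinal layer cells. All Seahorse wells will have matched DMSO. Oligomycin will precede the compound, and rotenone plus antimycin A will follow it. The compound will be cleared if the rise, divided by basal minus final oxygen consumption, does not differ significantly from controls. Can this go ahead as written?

Model answer. Solvent effects are the usual concern, but DMSO is matched throughout.

More important, the yardstick is the amount of activity that a blocking treatment removes. Should the treatment fail, the yardstick shrinks to noise, and everything measured against it scatters. Here that scatter could make a real rise non-significant, wrongly clearing an uncoupler.

These parasite cells can keep their full oxygen consumption under rotenone plus antimycin A while still responding to FCCP, so the final rate is no measure of non-mitochondrial activity. The cause is unknown and the evidence limited to one laboratory.

The group should pilot the pair against vehicle, checking the stocks on mammalian cells, and drop the correction if the parasite cells show no response. They should then titrate the compound after 1.5 µM oligomycin and calculate (after − before) / before per well, with FCCP as a positive control, in at least three independent experiments. TMRE imaging should follow, since a rise accompanied by reduced membrane potential would point to uncoupling.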